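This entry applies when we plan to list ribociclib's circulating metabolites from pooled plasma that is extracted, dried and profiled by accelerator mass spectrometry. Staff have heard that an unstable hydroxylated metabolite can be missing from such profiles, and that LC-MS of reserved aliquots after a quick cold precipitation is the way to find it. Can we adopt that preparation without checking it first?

No, although it is the right thing to try first. The metabolite can be absent at 90% label recovery yet detectable in fresh plasma. Processing is probably to blame, but a quick preparation might lose it too.

1. Reserve frozen aliquots before pooling regardless, since that costs little.
2. Split plasma containing the metabolite between cold precipitation without evaporation and the full procedure. Compare replicate metabolite-to-parent ratios on one LC-MS to reveal loss.
3. If the quick preparation preserves it, adopt it for freshly thawed aliquots, and report detections as circulating but unquantified.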